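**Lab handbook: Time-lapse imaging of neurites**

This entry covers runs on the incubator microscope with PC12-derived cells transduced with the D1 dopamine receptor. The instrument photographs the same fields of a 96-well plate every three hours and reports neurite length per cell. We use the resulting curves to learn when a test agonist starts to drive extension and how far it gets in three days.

These cells secrete dopamine and, once given D1, sprout in ordinary medium. Stable selection does not cure this. Subtracting the first frame is insufficient, because continuing background growth leaves less room for an agonist response.

1. **Maintain cultures in 10 µM haloperidol, ideally from transduction.** At this dose it blocks D1 as well as D2, preventing premature sprouting. Use collagen I and RPMI with glutamine, 10% horse serum and 5% fetal bovine serum.
2. **Seed the imaging plate in haloperidol too.** The cells need protection while they attach.
3. **Rinse thoroughly the following day.** Leftover antagonist makes agonists look less potent.
4. **Switch vehicle and agonist wells to 10 µM reserpine for the entire recording.** It depletes dopamine by blocking vesicular uptake while leaving D1 available. Without it, spontaneous extension restarts.
5. **Dose and record for 48–72 hours.** Include 10 µM SKF81297, which should restore growth within 48 hours and so shows that a flat baseline is not simply toxicity.
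6. **Subtract matched controls.** At each time, the response is length per cell with reserpine and agonist, minus that with reserpine and vehicle.
7. **Verify the source of the background.** Untreated D1 cells should clearly outgrow the nearly bare parental cells. Reserpine or SCH-23390, each alone at 10 µM, should suppress the excess. If only SCH-23390 does, suspect incomplete depletion or constitutive activity.
8. **Verify the pathway.** Restored growth should be inhibited by 10 µM U0126 (MEK), but not by 30 µM H89 (PKA).

Before a full run, pilot the rinse count and any reserpine pretreatment, aiming for healthy cells, quiet controls and a strong response. These doses come from a single line and are not validated for ranking potencies. The role of secreted dopamine is inferred from drug effects.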